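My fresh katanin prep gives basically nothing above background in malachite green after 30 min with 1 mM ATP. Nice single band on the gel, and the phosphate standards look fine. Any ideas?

If there are no microtubules in the reaction, add them first, because katanin's basal ATPase can be very low. Try 100 to 200 nM katanin with 0, 0.5, 2 and 5 µM taxol-stabilised microtubules, since stimulation can peak and then fall. Pellet and resuspend them in phosphate-free buffer, and include a blank with microtubules and ATP.

If they were already present, I'd check these in order:

1. The enzyme may not be forming hexamers. Titrate from 50 nM to 1 µM and keep salt around 50 mM or less, counting what comes with the protein. If you have p60 alone, adding p80 can help.

2. Magnesium may be limiting. Use 2 to 5 mM, in excess over ATP and any EDTA.

3. The protein may be aggregated, which SDS-PAGE won't show. Spin it hard and check how much stays soluble. If you reprep, work cold and fast, and snap-freeze single-use aliquots with 10% glycerol and reductant.

On the same plate, spike phosphate into a complete reaction, since standards in water won't reveal buffer interference. If the ATP blank is already green, use fresh ATP and read promptly after a fixed development time.

If everything stays flat, test severing of fluorescent microtubules, ideally beside a known active prep. With no severing either, sequence the construct before purifying again.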